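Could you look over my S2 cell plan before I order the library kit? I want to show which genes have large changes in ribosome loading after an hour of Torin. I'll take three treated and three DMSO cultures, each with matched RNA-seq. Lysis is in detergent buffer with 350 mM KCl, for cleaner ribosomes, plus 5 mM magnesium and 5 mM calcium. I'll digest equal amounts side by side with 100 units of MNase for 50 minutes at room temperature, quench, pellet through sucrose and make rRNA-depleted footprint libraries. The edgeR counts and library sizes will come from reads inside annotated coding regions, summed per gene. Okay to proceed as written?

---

The buffer is the first thing I'd weigh. At 350 mM KCl, vacant ribosomes tend to dissociate, but elongating ribosomes holding mRNA and peptidyl-tRNA are much more stable, and those are what you want to count. Salt can also slow MNase, although 5 mM calcium supplies its cofactor comfortably. Somewhat incomplete trimming would broaden the footprints and blur the reading frame, but a few nucleotides hardly matter when you sum over coding regions a thousand or so nucleotides long.

MNase also prefers to cut near A and U. That distorts individual codons, but you are comparing each gene with itself in equal amounts digested side by side, so the bias should largely cancel. Fragments protected by other proteins in untranslated regions won't enter your counts or library sizes, and pelleting removes much of that material anyway.

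Normalisation has more room to matter, because Torin should strongly repress the abundant ribosomal protein messages. If those made up 30% of footprints and fell fourfold, the total would drop to about 78%, making unchanged genes appear roughly 1.3-fold higher. That is small beside the large effects you want, and edgeR's usual TMM normalisation should remove most of it. A decrease shared by all genes would be invisible, so your results will describe loading relative to the typical gene, which is suitable for identifying the strongly responding ones.

Finally, an hour is long compared with the few minutes a ribosome needs to cross most coding regions, so reduced initiation has ample time to show. Matched RNA-seq accounts for changes in transcript abundance, and three cultures per condition should detect severalfold effects in reasonably expressed genes.

Yes, I would order the kit and proceed as written, testing the interaction between treatment and assay type in edgeR. I am fairly confident that none of these effects will obscure large gene-specific changes.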